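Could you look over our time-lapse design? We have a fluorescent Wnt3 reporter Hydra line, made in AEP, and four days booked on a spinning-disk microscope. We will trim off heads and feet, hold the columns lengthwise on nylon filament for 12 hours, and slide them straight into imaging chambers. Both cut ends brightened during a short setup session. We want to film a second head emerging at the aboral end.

Postpone the booking, because both the background and the preparation could leave you with no second head to film.

Your reporter may brighten without ever building one. After transverse impalement, AEP, Basel and 105 all activate Wnt genes, yet only the latter two produce ectopic oral structures. Your columns also retain a regenerating oral end, which suppresses aboral heads even in responsive strains.

Run a bench pilot with the reporter, its parental stock and Basel. Amputate both ends, thread immediately, wait 12 hours, and then cut off the oral half. Track the orientation of the remaining piece and count aboral tentacles on day four. AEP's failure in this geometry is inferred from transverse wounds, so it deserves this direct check.

For a positive control, impale Basel crosswise for 12 hours after removing head and foot. Use impaled intact animals as the negative control.

If only Basel responds, film Basel in transmitted light, keeping the second amputation. Describe the reporter's early fluorescence as a wound response unless that line demonstrably makes ectopic heads.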